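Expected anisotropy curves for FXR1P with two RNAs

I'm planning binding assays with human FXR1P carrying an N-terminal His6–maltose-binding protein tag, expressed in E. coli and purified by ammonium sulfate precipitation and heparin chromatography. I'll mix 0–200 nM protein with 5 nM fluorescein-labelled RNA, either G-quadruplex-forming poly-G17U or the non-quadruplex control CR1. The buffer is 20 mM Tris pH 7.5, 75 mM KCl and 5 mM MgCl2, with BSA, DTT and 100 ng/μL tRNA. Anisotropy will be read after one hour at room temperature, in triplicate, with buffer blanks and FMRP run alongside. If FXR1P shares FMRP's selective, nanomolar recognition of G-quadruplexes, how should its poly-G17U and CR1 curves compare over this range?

I'll follow the RNA into the well. Poly-G17U finds itself in 75 mM potassium, which favours its quadruplex fold and should maintain it throughout the hour. While free, it tumbles relatively quickly. Once captured by a fusion protein of roughly 110 kDa, it tumbles more slowly and its anisotropy rises. At nanomolar affinity, an hour should normally be enough to approach equilibrium.

The protein meanwhile meets roughly 4 μM tRNA, about 800 times the probe concentration. Its nonspecific RNA contacts will mostly be made with that competitor, leaving little opportunity to bind CR1, while a selective quadruplex site can still find poly-G17U.

Could the His6–MBP tag be what captures the probe? It would need submicromolar affinity despite all that tRNA, plus a preference for quadruplexes to mimic selectivity. MBP is a somewhat acidic sugar-binding protein, and the histidines are mostly uncharged at pH 7.5, so I consider that very unlikely. The tag mainly adds mass to the complex.

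I also wonder whether FXR1P stays soluble during the wait, since this family can aggregate. However, at no more than 200 nM, with MBP attached and BSA and DTT present, substantial loss in an hour at room temperature seems unlikely. Both partners should still be in the intended state when read.

I therefore expect poly-G17U anisotropy to rise with FXR1P and bend towards a plateau, broadly like the FMRP curve, while CR1 stays flat or nearly so. Saturation should be evident by 200 nM if the apparent Kd is in the low tens of nanomolar or below. I would compare changes from each RNA's own baseline and use a quadratic binding fit if the Kd approaches the 5 nM probe concentration.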